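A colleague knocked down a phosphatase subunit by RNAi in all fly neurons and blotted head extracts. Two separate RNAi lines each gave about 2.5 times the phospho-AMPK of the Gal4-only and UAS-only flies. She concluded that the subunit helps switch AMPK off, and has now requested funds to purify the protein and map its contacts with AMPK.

The purification should wait, because its premise is unproven. Hairpins driven in neurons can raise head phospho-AMPK two- to threefold without targeting anything. Her controls lack a driven hairpin, and both lines could share the artifact. Evidence for it is limited, so she should measure it by crossing her driver to matched GFP and luciferase hairpins, then rearing and blotting these alongside her existing genotypes. She should test knockdown divided by non-targeting signal and report its confidence interval. A clear excess, confirmed with a mutant, would justify the biochemistry.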